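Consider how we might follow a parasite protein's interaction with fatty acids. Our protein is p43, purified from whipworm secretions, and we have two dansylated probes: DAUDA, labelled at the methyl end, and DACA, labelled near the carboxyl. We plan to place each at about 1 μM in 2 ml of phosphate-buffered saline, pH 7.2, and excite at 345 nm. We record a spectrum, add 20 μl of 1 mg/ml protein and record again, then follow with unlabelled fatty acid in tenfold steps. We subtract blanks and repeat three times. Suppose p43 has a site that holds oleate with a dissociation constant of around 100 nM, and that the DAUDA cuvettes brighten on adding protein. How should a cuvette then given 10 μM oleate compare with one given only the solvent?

The protein addition delivers 20 μg into about 2 ml, which is roughly 0.23 μM for a 43 kDa protein. Some may adsorb to the cuvette or retain lipid from the worm, but the brightening shows that accessible sites remain. Most of the 1 μM DAUDA stays in water and fluoresces weakly, while the bound minority supplies the extra, blue-shifted emission.

The probe could be held by its dansyl group somewhere that oleate does not bind, in which case the brightness would survive competition. That would require a separate pocket to supply most of the signal at only 1 μM probe. With a strong fatty acid site present, and DAUDA being a fatty acid analogue, a shared site is more likely. Dansylglycine would provide a simple check. DACA reports on a different label position, so it need not respond equally.

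The oleate can enter the protein, stick to walls or aggregate. The protein removes only about 0.23 μM per site, leaving nearly 100 times the dissociation constant. Assuming a DAUDA dissociation constant of roughly 1 μM, probe occupancy falls from about 50% to about 1%. Even if 90% of the oleate were lost, occupancy would fall to around 10%. Aggregates could take up displaced DAUDA and keep it bright, but this should be minor at 10 μM compared with higher steps, and a probe-plus-oleate blank would expose it. The displaced probe otherwise returns to water, while dilution and solvent effects are shared by both cuvettes.

The oleate cuvette should therefore be clearly dimmer, losing most of the protein-induced enhancement, with its emission moving back towards that of free DAUDA, at roughly 540 to 550 nm. It should approach the probe-only level rather than zero. The solvent cuvette should stay bright and blue-shifted.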